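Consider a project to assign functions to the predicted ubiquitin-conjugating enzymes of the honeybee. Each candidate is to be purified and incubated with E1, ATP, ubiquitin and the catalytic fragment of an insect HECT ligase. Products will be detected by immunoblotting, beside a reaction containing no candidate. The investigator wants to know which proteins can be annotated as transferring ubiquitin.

A candidate-dependent smear is insufficient. Limited evidence from a truncated human HECT ligase with protozoan proteins shows that a noncatalytic variant can produce one, so insect candidates need checking. First incubate each with only E1, ubiquitin and ATP, and look for a shifted band that reduction removes. Then compare it in the ligase assay with an equal concentration of its folded, separately purified catalytic cysteine-to-alanine mutant, retaining the blank. Assay Ubc13 relatives with and without their variant partner, counting monoubiquitination and free chains as products. Annotate transfer only where the candidate charges and the product requires its cysteine.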